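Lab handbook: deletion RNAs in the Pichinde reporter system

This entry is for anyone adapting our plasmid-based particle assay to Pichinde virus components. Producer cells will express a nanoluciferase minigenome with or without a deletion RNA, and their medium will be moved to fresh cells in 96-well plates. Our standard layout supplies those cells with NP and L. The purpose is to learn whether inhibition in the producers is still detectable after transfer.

A target cell's brightness depends on its supply of NP and L as well as on what it receives. In the Tacaribe assay, Huh7 targets given 15 ng NP and 55 ng L per well shine much more strongly but show little deletion-genome interference, even with less minigenome in the supernatant. That is grounds for testing Pichinde both ways before trusting the standard layout.

1. Prepare untransfected targets beside the helper-supplied ones. This matters most, since boosted cells alone could give a false negative.
2. Keep producer helpers limiting and constant, so that preparations are comparable. The Tacaribe amounts, 25 ng NP and 100 ng L per well of a 12-well plate, are a starting point.
3. Include producers with no deletion RNA and producers with no L. They define full activity and background.
4. Divide each 72-hour harvest between the two target sets, so both receive identical material.
5. Add full-activity medium neat and at 1:3, 1:10 and 1:30. This shows whether each set can register a reduced input.
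6. Wash after uptake and read spare wells without delay, because transferred nanoluciferase gives light without any new RNA synthesis.
7. Read the remaining wells 72 hours after transfer. Untransfected cells are likely to be dim, so require their control signal to follow dilution and lie clearly above background and carryover.
8. If they fail, try multiplying the producer helper dose by the ratio of target to producer well area, then titrate to the lowest clearly readable dose. The hope is to gain signal without losing sensitivity to inhibition.
9. Before recording "no effect" from any helper-supplied wells, confirm that both dilution and a known inhibitory defective genome lower their signal. An unresponsive assay also reports no effect.

Whenever the untransfected set passes step 7, enter its result as the primary finding.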